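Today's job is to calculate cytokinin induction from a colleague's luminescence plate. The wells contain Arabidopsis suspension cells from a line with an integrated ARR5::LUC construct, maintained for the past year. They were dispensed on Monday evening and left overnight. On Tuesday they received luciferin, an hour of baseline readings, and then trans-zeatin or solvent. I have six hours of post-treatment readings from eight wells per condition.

An overnight wait would concern me in freshly transfected protoplasts, where luciferase from newly delivered plasmid appears to pile up and conceal induction. These cells have carried their reporter stably for a year, so plating them on Monday started no such burst of plasmid expression. The schedule can stand.

I'll check that the two groups had matching baselines and integrate each well over the six hours following treatment. Then I'll send back the mean zeatin area divided by the mean solvent area, together with their difference and the variation among wells.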